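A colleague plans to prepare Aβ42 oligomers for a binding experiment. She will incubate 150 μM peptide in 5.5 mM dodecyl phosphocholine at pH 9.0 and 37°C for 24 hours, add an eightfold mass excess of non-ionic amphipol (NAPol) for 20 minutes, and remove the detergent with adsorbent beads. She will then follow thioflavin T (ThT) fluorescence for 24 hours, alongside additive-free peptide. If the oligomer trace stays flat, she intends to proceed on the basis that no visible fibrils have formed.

Her interpretation is sound. The preparation that calls for suspicion is monomeric Aβ42 incubated directly with an eightfold mass excess of NAPol at pH 9.0. It produces only a slight ThT rise despite abundant fibrils, so a low reading there has to be followed by electron microscopy.

Her peptide meets the polymer only after it has formed oligomers in dodecyl phosphocholine. Oligomers made this way and transferred into NAPol give flat ThT and show no visible fibrils at 24 hours, as do those left in the detergent. Microscopy already supports her reading for this preparation, and her concentration, pH, polymer ratio and observation period all match it. She has no need to add grids or a pelleting assay to this routine run.

She should keep the stated order of additions, subtract matched blanks, and make sure that the additive-free peptide gives its usual rise. If the oligomer trace remains flat through 24 hours, she should accept the batch and start the binding experiment.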